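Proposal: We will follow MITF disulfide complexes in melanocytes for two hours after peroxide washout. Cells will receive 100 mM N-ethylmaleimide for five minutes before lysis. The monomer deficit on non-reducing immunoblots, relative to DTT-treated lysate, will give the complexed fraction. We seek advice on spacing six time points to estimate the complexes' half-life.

Review: Disulfide scrambling during lysis is the usual objection, but your thiol block addresses it. My concern is that quantity is inferred from recognition while the target's state is changing, so altered access can imitate altered abundance. In damaged mouse eggs lacking microtubules, fading of a DNA-break stain mimics repair, probably because the labelling enzyme cannot reach the breaks. Here, probable epitope masking would inflate the complexed fraction, and your half-life might describe the monomer becoming visible again.

Most oxidised MITF can run as monomer yet escape detection until reduced, so a DTT-reversible deficit cannot be assigned to the upper bands. Before fixing the schedule, run diagonal gels at early, middle and late times. Separate without reductant, incubate each lane in 500 mM DTT at 65 °C for 15 minutes, rerun at right angles, and blot. Space your samples around the decline in the off-diagonal share of MITF.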